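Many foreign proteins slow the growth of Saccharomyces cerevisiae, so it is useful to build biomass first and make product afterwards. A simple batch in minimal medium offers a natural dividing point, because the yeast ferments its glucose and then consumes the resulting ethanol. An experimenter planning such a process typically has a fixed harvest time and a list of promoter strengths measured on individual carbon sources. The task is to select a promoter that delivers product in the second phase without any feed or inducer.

Promoters should be selected from time courses in the intended process, because strength during growth on ethanol does not predict strength after the diauxic shift. ADH2 is the important example. It is repressed by glucose and powerful on ethanol, yet in a minimal-medium batch it can fall some thirtyfold short of that level. One possible reason is that it starts only when the capacity for protein synthesis has declined.

Begin with the harvest time. On 20 g/L glucose, SSA1 and HXT7 both start rising at roughly eight hours and continue across the shift. **Try SSA1 first for a 48-hour harvest and HXT7 first for a 24-hour harvest**, as these are their approximate peaks. Then proceed as follows.

1. Fuse each candidate to GFP with a common terminator, preferably at a single locus to equalise copy number. Include ADH2 as a comparator, TEF1 as a benchmark, and a strain lacking GFP.
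2. Cultivate the strains in the production medium, buffered with, for example, 100 mM MES.
3. Withdraw samples in early growth, about every four hours around the shift, and until harvest. Determine glucose and ethanol, since timing varies with strain and inoculum.
4. Analyse 5,000 to 10,000 cells by flow cytometry without delay. Compute N = FL / sqrt(FSC × SSC), where the terms are mean fluorescence, forward scatter and side scatter. Express results as 100 × (N / Nref − 1), where Nref belongs to the parallel culture lacking GFP.
5. Favour low expression during growth and high absolute expression during production. Stable GFP persists after transcription ends, so interpret late peaks as accumulation.
6. Test the two leaders with the real gene. Measure titre along with growth, since healthy growth can mean negligible production.

The last step is especially important for SSA1, which is supported only by sparse reporter evidence and may leak in a stressed producing strain. These preferences may also change in rich medium or with ethanol feeding, where ADH2 can perform well.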